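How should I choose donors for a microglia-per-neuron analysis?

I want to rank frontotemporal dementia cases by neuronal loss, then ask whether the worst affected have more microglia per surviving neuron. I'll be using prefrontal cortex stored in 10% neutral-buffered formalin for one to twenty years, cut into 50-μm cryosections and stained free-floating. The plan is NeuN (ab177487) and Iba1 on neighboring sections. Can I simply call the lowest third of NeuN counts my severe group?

With that antibody, your severe group could simply be a selection of long-stored brains. At 1:5,000 after citrate retrieval, ab177487 gives a strong signal at one year of fixation and barely any neurons at five or beyond. That would corrupt both your ranking and your denominator. Start with Abcam's mouse monoclonal ab104224, which still picks out lots of neurons at twenty years.

The staining goes like this:

1. Immerse tubes of sections in boiling water for 20 minutes, using pH 6.0 buffer made with 10 mM sodium citrate and 0.05% Tween 20. Put them on ice afterward.
2. Incubate for 18 hours at room temperature in ab104224 diluted 1:5,000.
3. Detect with biotinylated anti-mouse IgG and then avidin-biotin complex.
4. Allow 10 minutes in glucose oxidase-nickel-DAB.

Different labs have had different outcomes, so verify this before ranking anyone. Run both antibodies, each with its proper secondary, on consecutive sections from your longest-fixed blocks. Add briefly fixed cortex and sections without primary. Since your disease really does kill neurons, include long-fixed unaffected cortex if you can.

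Stay with ab177487 only if neurons are abundant at both ends of the storage range and no scarcer than with ab104224. Move to ab104224 if it finds more. If neither works in old tissue alone, experiment with retrieval, dilution or other antibodies. If even the briefly fixed sample is empty, sort out your reagents. You are screening for failure here, and the slides won't establish its mechanism or exclude some fading.

Your numerator needs care too. Iba1 staining drops by five years, although recognizable microglia can remain visible at twenty, and you can't assume that the two losses cancel in a ratio. Cresyl violet can show that neurons are still there, but it fades too and cannot certify their loss.

Once the antibody is settled, rank donors within bands of similar fixation time, and draw your severe and mild groups equally from each band.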